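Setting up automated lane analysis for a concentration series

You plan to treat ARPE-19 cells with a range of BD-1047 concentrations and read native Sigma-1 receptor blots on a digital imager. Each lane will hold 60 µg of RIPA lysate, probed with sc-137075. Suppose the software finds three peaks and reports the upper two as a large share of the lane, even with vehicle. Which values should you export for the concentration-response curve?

Likely fault: The software is integrating background along with receptor. In this preparation the peak nearest the wells looks like a large oligomer, yet it is about equally strong in knockout cells. Automatic peak detection cannot tell the difference, so "percent of lane" for the upper two peaks overstates the oligomer fraction throughout the series. A single band with this antibody after SDS-PAGE does not validate the native profile.

Procedure:

1. Give intact wild-type and receptor-knockout cells vehicle or 2 µM BD-1047 for three hours.
2. Prepare these controls exactly like the series, lysing in RIPA with protease inhibitors and clearing at 20,000 × g for 20 minutes at 4 °C.
3. Run all four unheated on one native gel at your working load. Transfer and probe as for the other samples.
4. Turn on the imager's saturation warning and choose an exposure that does not trigger it.
5. Overlay the wild-type and knockout profiles. Retain peaks that are lost in the knockout, and delete the integration window for any that persists unchanged. A partly reduced peak contains mixed signal, so reduce the load to 25 µg or switch antibody.
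6. Set fixed windows over the middle peak, O, which holds oligomers, and the lower peak, P, which holds protomers and perhaps dimers.
7. Turn off normalization to the whole lane. Otherwise the top signal can remain in the denominator after its window has been deleted.

If you have no knockout: Overlay the vehicle and 2 µM profiles instead. Place provisional windows on the lower peak that falls and the middle peak that rises, leaving the top outside both.

Output: Export the two peak areas for each lane, calculate O/(O+P), and fit that value against BD-1047 concentration.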